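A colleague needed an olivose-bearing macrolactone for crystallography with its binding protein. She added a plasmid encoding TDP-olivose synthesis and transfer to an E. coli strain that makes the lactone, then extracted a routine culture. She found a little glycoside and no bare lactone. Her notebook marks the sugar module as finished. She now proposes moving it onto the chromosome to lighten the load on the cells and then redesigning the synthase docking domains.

Review: The sugar module has been signed off too soon. A clean extract is also what she would see if adding that module had wiped out most polyketide production.

She should regrow her original lactone strain with an empty vector alongside the producer, using three independent cultures of each. After calibrating both compounds and checking recovery, she should divide the producer's combined molar glycoside and lactone by the control's molar lactone.

A ratio close to one would support turning to the synthase. A much smaller ratio calls for removing the host enzymes that compete for TDP-4-keto-6-deoxy-D-glucose. That means deleting rmlC, wecDE and vioAB wherever present and preserving rmlA and rmlB. The payoff can exceed tenfold, whereas docking repairs might add about a third. Integration alone may actually lower titre, so she should instead test additional sugar gene copies after making the deletions.

These expectations have a narrow basis in desosamine production, and the cause of the lost output is unknown. She should accept each change only if absolute glycoside titre beats that of its parent.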